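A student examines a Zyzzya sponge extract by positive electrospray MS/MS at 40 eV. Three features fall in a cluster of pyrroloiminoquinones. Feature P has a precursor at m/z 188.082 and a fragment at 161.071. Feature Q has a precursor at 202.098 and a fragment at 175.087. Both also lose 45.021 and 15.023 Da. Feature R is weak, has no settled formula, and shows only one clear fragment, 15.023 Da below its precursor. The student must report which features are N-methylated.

**Question 1. Does the loss shared by all three features show that they are N-methylated?**

It does not. The difference matches •CH₃ (15.0235 Da), which N-methyl makaluvamines do lose. However, makaluvamine I has no methyl group and still loses both •CH₃ and CH₄. The core appears to rearrange, by an unknown mechanism. Narrowing the mass window achieves nothing, because the departing formula is the same either way.

**Question 2. How should the student assign each feature?**

She should begin by measuring mass bias on known compounds and correcting for it. Next she identifies the class. P and Q lose HCN (27.0109 Da) and CH₃NO (45.0215 Da), which suggests unbranched makaluvamines.

The deciding step is to seek an extra CH₂, or 14.0157 Da, in both the precursor and the fragments that keep the core. P fits the unmethylated protonated core at 188.0818. Q fits its methylated counterpart at 202.0975, and its fragment is shifted by the same amount.

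She then considers other substituents. Each retained bromine would add 77.9105 Da, and an extra carbon might be an O-methyl, an S-methyl or part of a side chain. Q's formula contains neither bromine nor sulfur, but mass alone cannot place its carbon.

She should label P "putatively unmethylated" and Q "putative N-methyl". R stays unassigned because it has neither formula and fragment support nor a reference match.

**Question 3. How can she check those labels?**

She should run makaluvamine I and the N-methyl compound makaluvamine A under her own conditions and confirm that the procedure separates them. This matters because the approach rests on narrow evidence and may not transfer between instruments or energies. She should disregard methyl-loss intensity unless several standards of each kind separate cleanly within this class. Establishing where Q's methyl sits requires NMR, or a match to a standard in both retention time and spectrum.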